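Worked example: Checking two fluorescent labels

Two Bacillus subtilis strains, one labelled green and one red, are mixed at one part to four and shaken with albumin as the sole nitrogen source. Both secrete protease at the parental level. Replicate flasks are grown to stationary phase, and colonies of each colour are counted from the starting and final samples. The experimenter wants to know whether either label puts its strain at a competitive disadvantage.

An uneven mixture growing on protein calls for care when one partner makes no digestive enzyme. That partner consumes nutrients without paying for their release, and at about four fifths of a Bacillus inoculum it can prevent measurable growth of both strains, even through a membrane. The outcome is not consistent across labs and species, since some mixtures recover or yield more than producers alone. Such pairs should be tested at several ratios and substrate concentrations until growth ends.

In this example, both strains secrete normally. The non-producer fraction is zero whatever the colour ratio, and a standard competition analysis is appropriate.

For each flask, divide red colonies by total colonies at the start and at the end. Divide the final fraction by the initial fraction to obtain the red strain's relative fitness, and do the same for green. Calculate means and confidence intervals across independent flasks. A value reliably below one indicates a disadvantage, while values tightly grouped around one support treating the labels as equivalent in this medium.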